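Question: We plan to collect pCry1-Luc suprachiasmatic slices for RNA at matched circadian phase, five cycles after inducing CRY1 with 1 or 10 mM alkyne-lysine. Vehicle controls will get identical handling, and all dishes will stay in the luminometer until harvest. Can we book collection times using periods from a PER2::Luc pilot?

Best answer: Handling can reset clocks, but your controls cover that. I'd look harder at timing a native system from a labelled one, because an attached protein can block its carrier's normal encounters. In leaves, changing which fluorescent fragment a tiny protein carries can make its complex vanish from mitochondria, possibly by obstructing targeting.

Your pilot puts luciferase on CRY1's partner PER2, which may explain that line's weaker response. Underestimate the period and you'll harvest early, mistaking phase differences for expression changes.

Expect pCry1-Luc to lengthen up to twice as much at 10 mM, and clearly at 1 mM even if the pilot shows nothing. Provisionally add 0.7–1 h per cycle for both treated groups, booking harvests 3.5–5 h later. Then set the actual times from each slice's live trace.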